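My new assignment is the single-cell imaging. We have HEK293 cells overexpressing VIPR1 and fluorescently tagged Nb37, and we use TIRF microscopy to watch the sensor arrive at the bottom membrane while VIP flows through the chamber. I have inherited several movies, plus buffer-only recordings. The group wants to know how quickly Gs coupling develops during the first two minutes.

I can't simply fit the rise. VIPR1 also triggers a fast, brief Gq/11 response that recruits Nb37, and buffer movies won't reveal it.

I'll block Gq/11 with 1 µM YM-254890 for 30 minutes before imaging and include it in every perfusion solution, VIP included. After dividing fluorescence by baseline and subtracting inhibitor-treated buffer controls, I'll fit what remains as Gs.

This behavior was established with luminescence, though changing detectors shouldn't make Nb37 more selective. Parallel DMSO chambers will tell me how much it matters under the microscope.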